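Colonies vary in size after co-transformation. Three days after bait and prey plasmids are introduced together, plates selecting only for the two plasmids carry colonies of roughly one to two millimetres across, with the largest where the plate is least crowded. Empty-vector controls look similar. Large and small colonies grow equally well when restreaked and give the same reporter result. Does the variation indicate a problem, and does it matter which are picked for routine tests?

No, that is normal, and either size is fine for routine tests. Colonies with fewer neighbours get more nutrients, and cells also differ in plasmid copy number and in how quickly they recover from transformation. The similar empty-vector plates, equal growth on restreaking and matching reporter results give you no reason to suspect toxicity or a mixed population.

Pick three or four well-separated, typical colonies for each pair, and patch them onto the same double-dropout medium to make a master plate. For spot tests, adjust the suspensions to the same density, such as an OD600 of 0.5, so that a larger colony doesn't give a heavier inoculum and look like a stronger interaction. The master plate will keep for two to three weeks sealed at 4°C. If crowding makes picking awkward, plate a fivefold or tenfold dilution as well next time.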